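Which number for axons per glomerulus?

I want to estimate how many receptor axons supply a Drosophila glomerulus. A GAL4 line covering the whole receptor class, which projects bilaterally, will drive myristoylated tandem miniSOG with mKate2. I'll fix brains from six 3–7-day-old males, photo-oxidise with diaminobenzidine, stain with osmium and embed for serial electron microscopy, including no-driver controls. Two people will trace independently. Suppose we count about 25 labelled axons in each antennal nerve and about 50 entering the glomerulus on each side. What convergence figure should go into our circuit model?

The two counts measure different things. The antennal nerve count gives the receptor neurons in one antenna, whereas the glomerular count includes input from both. In a bilateral class, each neuron supplies the glomerulus on its own side and sends a branch through the antennal commissure to the matching glomerulus opposite. About 25 neurons per antenna therefore predicts about 50 axons per glomerulus, as observed.

One possible error is counting an ipsilateral axon twice, once as it enters and again as it leaves for the commissure. If all such branches were included alongside the contralateral inputs, however, the total would approach 75. Reaching 50 that way would require missing roughly as many real inputs as were duplicated, which is unlikely with serial tracing.

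Incomplete photo-oxidation could also lower the count, because diaminobenzidine, oxygen and light must reach the labelled membranes. The nerves and antennal lobes are fairly accessible, though, and patchy labelling would be unlikely to preserve a twofold ratio on both sides across six brains. With a driver covering the whole class, a substantial undercount is improbable.

The model should use about 50 receptor axons per glomerulus, comprising roughly 25 ipsilateral and 25 contralateral inputs. The same 50 neurons supply both glomeruli, so the animal has about 50 neurons of this class in total, and the two sides should share those inputs in the model. This figure describes anatomical convergence for this class in males, with synaptic weights to be specified separately.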